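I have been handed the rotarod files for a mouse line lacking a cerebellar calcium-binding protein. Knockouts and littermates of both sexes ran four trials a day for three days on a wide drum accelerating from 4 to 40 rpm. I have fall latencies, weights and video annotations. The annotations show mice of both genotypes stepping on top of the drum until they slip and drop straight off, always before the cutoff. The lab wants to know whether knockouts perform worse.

Is fall latency safe to use as it stands? It becomes ambiguous when mice grab the drum and get carried around, because the clock then covers both keeping pace and hanging on. A genotype that simply lets go sooner can look uncoordinated. In that case I would want the time of the first passive rotation, the fall time and the rotation count from each run, to see where the groups separate.

Here, though, the annotations say that both genotypes step until they drop. No mouse is riding around, so walking time equals fall time and there is no later phase to measure. Rescoring would give me the numbers I already have.

I will go ahead with the ordinary analysis of fall latency, using genotype and sex as factors and trial as a repeated measure within mouse. I will check weight as usual, report the genotype difference with its confidence interval, and examine improvement over trials for learning. If knockouts fall earlier, I will describe that as consistent with impaired coordination.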